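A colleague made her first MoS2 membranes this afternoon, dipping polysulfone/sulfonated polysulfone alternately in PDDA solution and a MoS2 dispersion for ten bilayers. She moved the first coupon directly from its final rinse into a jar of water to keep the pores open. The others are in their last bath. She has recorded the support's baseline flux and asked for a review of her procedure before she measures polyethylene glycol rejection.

The direct transfer needs changing, because a continuously wet coating may lift off this support in the jar. She should warm the remaining rinsed coupons for 10 minutes at 60 °C, then immerse them. Her concern for the pores justifies stopping there, as complete drying collapses them. With free PDDA, she should budget for losing somewhat under half the permeability. Switching to a nanosheet polycation would roughly halve that penalty. Improved adhesion has only been judged by eye, so she should compare the jars for shed brown film, using her first coupon as the control.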